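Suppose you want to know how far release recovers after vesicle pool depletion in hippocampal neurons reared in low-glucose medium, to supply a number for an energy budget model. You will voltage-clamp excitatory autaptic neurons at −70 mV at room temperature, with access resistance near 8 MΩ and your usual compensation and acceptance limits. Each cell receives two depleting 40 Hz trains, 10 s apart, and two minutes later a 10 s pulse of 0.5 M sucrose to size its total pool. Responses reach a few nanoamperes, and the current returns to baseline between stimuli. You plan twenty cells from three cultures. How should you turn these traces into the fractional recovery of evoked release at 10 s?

Each cell gives you a rested train, a train after 10 s of recovery and a sucrose response, so the first matter is which belongs in the denominator. Sucrose releases vesicles without calcium entry and can reach ones that action potentials recruit poorly. It also shrinks the cell and arrives two minutes later. Dividing by it could make a fully recovered synapse look depleted, which leaves the first train as the proper reference.

The pipette adds a voltage error as well as recording the current. At 3 nA, 8 MΩ would cost 24 mV uncompensated, but around 6 mV with 75% compensation. Much of that cancels between two similar trains, so your usual limits should suffice. Each stimulus also produces an unclamped sodium current, which you can blank identically in both.

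Released glutamate can desensitize receptors, but that should clear well within 10 s. Because the current returns to baseline between stimuli, there is little standing current to apportion, and deconvolution would add little.

The first train also loads the terminals with calcium, and the resulting rise in release probability may last until the second. The opening response alone could therefore look recovered while the synapse still cannot sustain its original output. Summed charge is less sensitive to this. It includes vesicles replenished during the train, which would matter for a pure pool estimate, but those vesicles are real evoked release and cost energy too.

I would integrate each baseline-subtracted EPSC over the same window, sum the charges within each train, and divide the second total by the first for each cell. Average those ratios, showing the three culture means, and report sucrose charge separately. Give the modelers the result as the fraction of rested 40 Hz train output available after 10 s at room temperature, since recovery is likely faster in a warm brain. I am confident this ordinary within-cell ratio suits your recordings without further correction.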